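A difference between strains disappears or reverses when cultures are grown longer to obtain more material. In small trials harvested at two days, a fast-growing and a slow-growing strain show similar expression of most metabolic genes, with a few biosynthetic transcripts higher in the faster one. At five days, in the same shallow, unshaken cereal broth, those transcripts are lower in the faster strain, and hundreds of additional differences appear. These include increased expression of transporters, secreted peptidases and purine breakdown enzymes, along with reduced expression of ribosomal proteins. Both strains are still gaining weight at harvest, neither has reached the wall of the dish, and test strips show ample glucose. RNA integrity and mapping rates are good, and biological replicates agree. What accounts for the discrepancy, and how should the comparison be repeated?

The faster strain has most likely run out of nitrogen by day five. Transporters, peptidases and purine breakdown indicate scavenging, while fewer ribosomal transcripts indicate slowing growth. You are therefore comparing nutritional states as well as strains. Amino acids can run out before a mat fills the dish, and weight can still rise as surplus glucose becomes lipid and polysaccharide.

1. Measure ammonium and free amino nitrogen in spent and uninoculated broth. Include day two, when the faster strain may already be running short.
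2. Give parallel cultures 10 mM glutamine or water. Scavenging transcripts falling within two hours would support nitrogen limitation.
3. Repeat the comparison at matched residual amino acids, aiming for half or more remaining. This can mean mats covering only a fifth of the surface, so calibrate each strain. Check every dish's broth and discard depleted cultures before pooling for material, with at least three independent pools per strain.
4. If you need longer cultures, supplement nitrogen in buffered broth or replace the medium daily, keeping it shallow. Confirm that similar, ample nitrogen remains at harvest.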